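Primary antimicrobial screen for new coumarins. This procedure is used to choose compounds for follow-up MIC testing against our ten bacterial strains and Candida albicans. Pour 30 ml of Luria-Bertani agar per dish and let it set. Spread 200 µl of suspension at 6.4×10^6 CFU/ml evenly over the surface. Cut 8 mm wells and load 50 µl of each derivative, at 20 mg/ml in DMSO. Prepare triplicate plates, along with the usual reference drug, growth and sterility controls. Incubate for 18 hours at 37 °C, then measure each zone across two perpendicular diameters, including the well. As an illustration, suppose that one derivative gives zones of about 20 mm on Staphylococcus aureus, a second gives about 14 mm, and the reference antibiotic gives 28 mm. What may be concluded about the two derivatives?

The DMSO does more than carry the compound, since it inhibits bacteria at high concentration. However, 50 µl spreads quickly into agar roughly 5 mm deep. Even confined within a 14 mm circle it would average only about 7%, with less at the edge, and it keeps diffusing. S. aureus tolerates several percent, so solvent might produce a narrow rim but is unlikely to explain 14 mm, let alone 20 mm. A DMSO-only well, if not already among your controls, would confirm this.

The agar also acts as an aqueous diffusion barrier. As the DMSO disperses, a lipophilic coumarin may precipitate or bind to medium components, shrinking its zone. Solubility can differ greatly between derivatives, easily enough to account for a 6 mm gap. This limits any ranking of potency, but it does not create false activity. The well itself contributes 8 mm to each reading, so the clear margins are 6 mm and 3 mm, against 10 mm for the reference.

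You can conclude that both derivatives inhibit S. aureus under these conditions, with the first giving the stronger screening result and the second a modest one. Prioritize the first for MIC testing, and include the second if capacity allows. Each well holds a generous 1 mg, so the zones do not establish high potency or a percentage of the antibiotic's activity. The MICs will settle which derivative is more potent, and the other organisms must be judged from their own plates.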